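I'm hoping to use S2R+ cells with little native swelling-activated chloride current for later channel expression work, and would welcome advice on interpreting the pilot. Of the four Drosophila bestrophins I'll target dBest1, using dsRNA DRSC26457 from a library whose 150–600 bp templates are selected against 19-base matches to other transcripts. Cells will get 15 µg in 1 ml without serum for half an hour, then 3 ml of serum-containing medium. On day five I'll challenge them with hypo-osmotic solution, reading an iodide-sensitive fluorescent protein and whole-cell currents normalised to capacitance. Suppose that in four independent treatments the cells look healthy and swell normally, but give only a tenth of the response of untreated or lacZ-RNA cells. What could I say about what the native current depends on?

Let's imagine that we credit dBest1 and later turn out to be wrong. The step our controls can't see is which transcripts this particular RNA destroys, since lacZ RNA covers the soaking and the general response to dsRNA but has a different sequence. Could we have silenced another bestrophin or an unrelated channel?

For that to explain the result, the unintended target would have to account for most of the current and be knocked down very efficiently. Long dsRNA is diced into pieces of about 21 bases, and strong cross-silencing generally needs the kind of contiguous match that the library was selected against. Similarity between bestrophin proteins doesn't supply that nucleotide identity. Shorter seed matches remain possible, but each is diluted in a diverse pool whose members all target dBest1. A 90% loss by that route is unlikely.

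We could also be misled if the cells never received the stimulus, or if the reporter changed. But they look healthy and swell normally, and whole-cell recording measures the current independently of fluorescence, with capacitance accounting for cell size. Neither explanation comes close to producing a tenfold fall in both assays.

So we can say that most of the native swelling-activated chloride current, about 90% under these conditions, depends on dBest1. That fits dBest1 being the channel or an essential part of it, although knockdown alone doesn't prove that it forms the pore. The remaining tenth could be leftover protein or another conductance. A second, non-overlapping dsRNA would be a simple confirmation, and we'd expect it to agree. These cells should give us the low background we want around day five, provided any construct we introduce lacks the targeted sequence.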